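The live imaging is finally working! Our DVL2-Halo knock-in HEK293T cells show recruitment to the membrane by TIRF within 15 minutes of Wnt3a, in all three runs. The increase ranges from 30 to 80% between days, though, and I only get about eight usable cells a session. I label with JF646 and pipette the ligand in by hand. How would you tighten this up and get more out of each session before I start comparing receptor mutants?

Three positive runs is a good start. I'd standardise ligand delivery first, since it probably explains much of the spread.

1. Use single-use Wnt3a aliquots from one lot, with BSA carrier. Add an equal volume of prewarmed 2× ligand through fixed tubing, at 37°C.
2. Keep labelling constant, say 200 nM JF646 for 30 minutes, then a 30-minute washout.
3. Seed at fixed density on fibronectin-coated glass for flatter footprints.
4. With focus lock, image 10 to 15 positions every minute, including five minutes of baseline. This should multiply your usable cells.
5. Normalise each cell to its background-subtracted baseline, and include a vehicle control.

Run wild type alongside the mutants in multiwell chambers every session, and compare within days, treating each day as one replicate.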